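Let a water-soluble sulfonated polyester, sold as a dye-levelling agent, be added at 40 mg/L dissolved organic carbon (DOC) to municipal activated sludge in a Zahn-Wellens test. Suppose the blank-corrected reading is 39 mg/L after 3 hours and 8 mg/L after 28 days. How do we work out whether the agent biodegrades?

Carbon conservation gives:

DOC lost = carbon mineralized + carbon in biomass + carbon otherwise removed.

The 3-hour reading constrains only early losses, so the missing 32 mg/L cannot be apportioned. Such a polyester can exceed 70% removal in sludge with only about a third biodegraded.

Mineralization consumes oxygen, whereas merely leaving solution does not. Therefore, measure oxygen uptake alongside DOC in the same bottles, with oxygen in excess:

Biodegradation (%) = 100 × (test uptake − blank uptake) / theoretical oxygen demand.

Report 80% removal, and call the agent biodegradable only when this quantity reaches 60%.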